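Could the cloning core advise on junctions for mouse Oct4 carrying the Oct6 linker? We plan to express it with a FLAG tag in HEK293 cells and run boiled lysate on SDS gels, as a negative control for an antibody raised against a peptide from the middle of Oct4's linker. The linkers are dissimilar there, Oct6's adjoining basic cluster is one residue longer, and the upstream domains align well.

Your swap ends beside a motif that differs in length between the parents, and such edits can change the neighbour along with the target. Exchanging equal numbers of residues will bring in an arginine from Oct6's cluster. In a reprogramming assay, that apparently removes the chimera's remaining activity and makes the linker seem essential.

That mistake requires a readout that depends on the protein working. Yours will be denatured, and the peptide your antibody was raised against is replaced whichever side of the arginine we cut. We'll therefore make an ordinary equal-length exchange, counted from the conserved homeodomain. Run it beside tagged wild-type Oct4, load for equal FLAG signal, and probe with your antibody.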